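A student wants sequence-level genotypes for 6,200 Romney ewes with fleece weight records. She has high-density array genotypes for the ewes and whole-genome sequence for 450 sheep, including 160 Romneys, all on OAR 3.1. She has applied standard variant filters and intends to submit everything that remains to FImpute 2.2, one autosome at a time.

Sequence variants and array markers are unevenly distributed, and where variants abound but markers are scarce, the array cannot tell haplotypes apart.

**What should she change before submitting?**

She should remove chromosome 10's 70–74 Mb interval from both genotype sets and the map, then renumber the markers, because it can abort that entire chromosome. Evidence for this crash is limited, so she should also tally variants and markers per megabase and flag similar imbalances relative to each chromosome's median. If another chromosome aborts, its worst block goes first.

**Can she trust chromosome 20 if it finishes?**

She cannot trust all of it. The major histocompatibility complex, near 25–28 Mb, can stay in but needs flagging. She should withhold and mask a fifth of the sequenced Romneys at a time, impute them, and distrust windows where correlation with the truth falls below about 0.7.

**Would Eagle and Minimac3 rescue the deleted interval?**

They would probably finish but impute it badly. She should start with R² above 0.4, calibrate by cross-validation and inspect rejected candidates, since over half of missense variants may be lost.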